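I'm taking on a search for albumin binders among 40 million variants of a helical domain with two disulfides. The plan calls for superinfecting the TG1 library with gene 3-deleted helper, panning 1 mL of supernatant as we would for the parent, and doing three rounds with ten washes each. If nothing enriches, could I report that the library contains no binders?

That claim assumes the variants reach the target, and my input volume is borrowed from a single benign clone. The real culture will contain millions of different producers, all with a doorway for each other's products. If some products are injurious, the injury could propagate until the whole flask makes very little.

For me the doorway is the F pilus, and the injurious products would be phagemids encoding badly behaved domains. I can't take that mechanism as established, but library titers after superinfection can be several logs below the parent's. At 10^6 per mL, I'd be sampling at most one clone in forty. I would be declaring binders absent when most candidates had never been tested.

So I need the library's own titer before interpreting anything. If it's good, superinfection can stay. If it has collapsed, I'll purify the plasmid pool from TG1 grown without helper and electroporate it into F-negative DH5alpha that already holds the helper genome. About 120 million transformants should retain 95% of the clones. After a night at 32°C in 50 µg/mL ampicillin and 70 µg/mL kanamycin, I want at least 10^10 units per mL, or 250 copies per clone. TG1 will handle titering and recovery, with each round's DNA going back into the DH5alpha for production.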